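Can a routine digestion make something that was never in the sample? When transfer RNA is broken down with enzymes for mass spectrometry, certain heavily modified uridines emerge partly as an unidentified heavier product, probably formed during cleavage, and so are undercounted. Rules learned on ordinary building blocks need not hold for decorated ones.

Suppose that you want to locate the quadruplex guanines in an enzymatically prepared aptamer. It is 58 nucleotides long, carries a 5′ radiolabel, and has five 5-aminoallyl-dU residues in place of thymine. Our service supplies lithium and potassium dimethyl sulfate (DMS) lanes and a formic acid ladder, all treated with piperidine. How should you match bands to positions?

Any numbering scheme must assume which residues react, and an unusual residue under harsh treatment may yield products that the standard key omits. Your aminoallyl-dU corresponds to the modified uridines, and our cleavage reactions to the digestion, though no shared mechanism is implied. In your case the unexpected products sit among the wanted ones, so counting only purines upward would place later bands too far toward the 3′ end.

It is an observed fact, still unexplained, that aminoallyl-dU gives bands in both reactions. Write out a key that includes it with A and G in the ladder, and with G in the DMS lanes. Cleavage at residue n leaves a labelled fragment of n−1 nucleotides. Start from a recognisable cluster, use the sequence to separate guanines from modified residues, and calculate protection for the guanines alone.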